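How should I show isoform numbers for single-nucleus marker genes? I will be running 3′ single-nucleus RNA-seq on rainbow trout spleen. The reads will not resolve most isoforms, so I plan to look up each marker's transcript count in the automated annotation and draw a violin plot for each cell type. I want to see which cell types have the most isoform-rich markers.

Your violins will inherit any ceiling in the annotation and make it look biological. Ensembl's Atlantic salmon annotation (Ssal_v3.1, release 112) tops out at ten transcripts per gene. Trout may differ, so tally distinct transcripts for all genes in your unfiltered GTF, not just the markers. Violins are fine with a tail that fades into a few scattered high values. A sudden stop or a heap at the maximum calls for bars ending in "this many or more", with that bar's share reported per cell type. Make the tally before choosing the plot.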